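Dear student,

A gene editor naturally assumes that repair templates matching DNA kilobases from a cut will yield few edited cells. In the malaria parasite Plasmodium knowlesi, long matching arms can leave about half the survivors edited, probably because cut cells must use the template or die.

Likewise, someone testing anxiety drugs expects mice to bury about half the marbles offered. Nursing mothers with their pups bury almost none, leaving no decrease to detect. Both forecasts miss toward the population that supplied them. Now consider your plan.

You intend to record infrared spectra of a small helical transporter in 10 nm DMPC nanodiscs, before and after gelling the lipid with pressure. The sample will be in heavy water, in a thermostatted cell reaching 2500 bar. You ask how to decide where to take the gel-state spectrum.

Any tabulated boundary will also come from a different population, and will tend to flatter the resemblance. Pure DMPC is your ordinary mouse, and lipid crowded around a transporter is your nursing mother. You could label a spectrum "gel" while the discs remain fluid.

One small β-barrel postpones gelation in such discs by 600–650 bar, the equivalent of 10 °C, probably by disordering nearby lipid. I suspect a shift for your transporter too, but cannot promise its size or sign. Begin near 27 °C and follow the lipid methylene stretching frequency in loaded and empty discs, every 100 bar, waiting 15 minutes each time. A true transition should give a sigmoidal fall that moves to higher pressure on warming. Take your spectrum beyond the loaded discs' transition.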